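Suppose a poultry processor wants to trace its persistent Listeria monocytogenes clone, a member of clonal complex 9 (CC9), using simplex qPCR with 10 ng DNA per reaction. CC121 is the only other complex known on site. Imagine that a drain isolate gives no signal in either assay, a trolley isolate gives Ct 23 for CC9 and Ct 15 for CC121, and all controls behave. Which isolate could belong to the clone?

**1. What does the usual reading get wrong?**

It accepts Ct ≤ 25 and excludes negatives, so it keeps the trolley isolate and discards the drain isolate. Yet near-identical members of a CC9 clone can differ in carrying the target, lmo1118, and those lacking it test negative. They are still CC9, which is defined by seven housekeeping genes. The drain isolate remains a candidate.

**2. Where does the trolley isolate belong?**

Assign it to CC121. Wrong-complex signals can pass Ct 25 in simplex reactions, whereas a local cutoff starting at Ct < 18 largely prevents such calls. Only its CC121 result is clear, and that positive identification justifies excluding it.

**3. What should happen to the drain isolate?**

Confirm its species by prs/plcA qPCR and sequence its genome. Assign its complex by multilocus sequence typing (MLST). If it is CC9, a BLAST search for lmo1118 distinguishes a missing target from a failed reaction. Keep the drain on the suspect list while sequencing proceeds, and decide clone membership by whole-genome MLST against the resident reference.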